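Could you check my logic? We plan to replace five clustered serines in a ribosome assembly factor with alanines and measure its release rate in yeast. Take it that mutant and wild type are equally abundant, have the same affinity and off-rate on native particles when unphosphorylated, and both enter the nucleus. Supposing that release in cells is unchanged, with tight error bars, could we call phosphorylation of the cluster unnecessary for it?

An unstable mutant would be most reviewers' first thought, but equal abundance answers that.

What made me pause was a negative conclusion drawn from the most heavily altered construct, since going further sometimes repairs what a smaller change breaks. A trimmed RNA, for example, can misfold and then fold properly when shortened again. With serine clusters, a full mutant can conceal a subset's retention, probably because it holds on too weakly to need a release signal.

That escape requires the substitutions to loosen binding, and yours leave both affinity and off-rate unchanged. Your mutant is as hard to dislodge as the unphosphorylated wild type, so if it needed those phosphates, it would linger. Go ahead with the five-alanine mutant alone. An unchanged rate would support saying that phosphorylation of these serines is unnecessary for release under your growth conditions.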